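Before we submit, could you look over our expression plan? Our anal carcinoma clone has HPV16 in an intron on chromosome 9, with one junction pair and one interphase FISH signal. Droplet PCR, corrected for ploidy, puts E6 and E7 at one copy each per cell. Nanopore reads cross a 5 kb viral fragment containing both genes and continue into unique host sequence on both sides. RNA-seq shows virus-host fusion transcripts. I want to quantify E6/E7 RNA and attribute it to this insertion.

You can make that attribution. It would be doubtful if the cells had many viral genomes, since some might sit in a head-to-tail array that shallow sequencing overlooked and FISH failed to resolve. In that case you would divide the copies among arrangements before crediting any site. Your droplet PCR finds just one E6/E7 template, and the nanopore reads show exactly where it sits, so there is no need for fiber-FISH or extra blots.

1. Add the assembled insertion and its flanks to your reference, and map the RNA reads with a splice-aware aligner.
2. Count reads over E6/E7 and normalize them as you do for host genes, distinguishing spliced from unspliced E6 where the reads allow.
3. Confirm abundance by RT-qPCR in independent cultures, using stable reference genes and a control without reverse transcriptase.
4. Verify the main fusion splice junction by RT-PCR and Sanger sequencing.

In the manuscript, describe the RNA as coming from a single-copy integrant on chromosome 9, and cite your copy count and spanning reads as support.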